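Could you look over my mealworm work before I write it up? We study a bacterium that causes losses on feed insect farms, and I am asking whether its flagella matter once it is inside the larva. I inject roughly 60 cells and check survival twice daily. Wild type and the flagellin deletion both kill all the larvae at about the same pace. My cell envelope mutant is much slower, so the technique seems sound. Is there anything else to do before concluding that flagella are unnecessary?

Yes, repeat the comparison where wild type just fails to kill everything. Sixty cells may swamp a mealworm so thoroughly that a small disadvantage never shows. Your envelope mutant could be damaged enough to stand out regardless.

First, try wild type at about 60, 20 and 7 cells, adjusting until mortality is around 90–95%. Experience with this approach is limited and comes from flies, so you need that pilot. Be wary near three cells, where the chance of an empty injection, exp(−mean dose), reaches 5%.

Next, inject all strains in one session at your chosen dose and a threefold higher one, allowing over 50 larvae each. Plate the suspensions, because underdosing would create a false defect. Continue checks for several days past your present endpoint.

Finally, do log-rank comparisons with wild type within each dose, and give both timing and final survival. Repeat with new cultures, and complement any defect if you can. A difference restricted to the smaller inoculum would suggest that flagella contribute modestly. Infection through feed needs its own experiment.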